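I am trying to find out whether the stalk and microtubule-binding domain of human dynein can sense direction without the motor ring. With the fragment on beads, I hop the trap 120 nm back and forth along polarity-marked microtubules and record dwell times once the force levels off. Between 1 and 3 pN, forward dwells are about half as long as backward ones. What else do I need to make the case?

Timing dwells after a hop is the standard approach, but it assumes that sudden loading leaves the bond unchanged. The hop itself can produce faster forward release, and trimming early events cannot repair that. You need slow ramps on the same preparation.

Fix the trap and sweep the stage at 5–6 pN/s, for example 225 nm/s at 0.025 pN/nm. Keep only attachments formed at zero force. Fit the final 200 ms before each rupture to obtain the true loading rate r(F). For each direction, calculate k(F) = r(F)p(F)/S(F), with p the rupture-force density and S the surviving fraction. Bootstrap the intervals and compare the force distributions by a Kolmogorov–Smirnov test.

Use the complete nucleotide-free motor domain as a positive control, check low-force rates against unloaded fluorescence lifetimes, and verify your stalk's registry by cross-linking its helices.

Then overlay hop and ramp rates for each direction. Agreement supports your claim. Otherwise, call the asymmetry protocol dependent and vary the hop's rise time, since the evidence for this effect covers one fragment and its cause is unproven.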